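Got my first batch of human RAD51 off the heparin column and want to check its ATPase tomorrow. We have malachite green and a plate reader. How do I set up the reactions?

Run a time course with and without ssDNA. RAD51 is slow, roughly 0.2 ATP per minute on ssDNA, so you need micromolar protein.

Set up 60 µL reactions with 2 µM RAD51 in 25 mM HEPES or Tris pH 7.5, 2 mM MgCl2, 1 mM DTT, 0.1 mg/mL BSA and 50 to 100 mM KCl, counting the salt from your heparin fraction. Include poly(dT) or virion ssDNA at 6 µM nucleotides. That matches RAD51's three-nucleotide binding site, and excess DNA can lower the rate, at least with virion DNA. Warm for five minutes at 37 °C, then start with 0.5 mM ATP.

At 0, 15, 30, 45 and 60 minutes, transfer 10 µL into 30 µL of 10 mM EDTA in a clear half-area or 384-well plate, or double all volumes for standard wells. Add malachite green to all samples together, develop as your protocol specifies, and read near 630 nm. Keep that timing consistent because the acid hydrolyzes ATP.

Run duplicates, a no-protein time course, and 0 to 20 µM phosphate standards matching the quenched samples in buffer and ATP. Expect about 25 µM phosphate after an hour, or 6 µM after dilution, and less without DNA. A much faster, DNA-independent rate suggests a contaminating ATPase, which a Mono Q step often removes.

Test your protein buffer and ATP with the reagent today. If you purified in phosphate, dialyze overnight with several changes.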